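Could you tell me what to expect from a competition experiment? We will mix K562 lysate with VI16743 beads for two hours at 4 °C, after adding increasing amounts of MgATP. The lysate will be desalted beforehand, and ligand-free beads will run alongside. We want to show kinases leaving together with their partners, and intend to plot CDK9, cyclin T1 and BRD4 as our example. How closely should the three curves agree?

The cells' own ATP would normally complicate the dose axis, but desalting takes care of that.

I'm less sure of your example, because it treats two proteins that can associate as though they must be captured as a unit. An immobilized compound can hold each through a different pocket. When it does, a competitor for one pocket releases only one protein, and the known interaction predicts little about the other.

Cyclin T1 should follow CDK9. BRD4, however, probably binds these beads through its own bromodomains, so I would expect much of it to stay as the kinase leaves. Any fraction carried by CDK9 could give a partial decline, whose size I can't predict. You might read the mismatch as failed competition and overlook a target.

VI16743 is one of several chemically dissimilar kinase ligands that enrich BRD2, BRD3 and BRD4 together. Neither recovery of CDK9 nor the lack of a recognizable acetyl-lysine mimic rules out direct binding. The evidence for this ligand is only enrichment, so label the three "putative direct binders, indirect capture not excluded" until you have the curves.

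Add BRD2 and BRD3 to the plot, since they lack BRD4's CDK9-recruiting motif, and run a separate dose series of a BET bromodomain inhibitor. Displacement in that series, with retention under MgATP that removes CDK9, would support direct binding. If BRD4 instead tracks CDK9, confirm with a selective CDK9 inhibitor before presenting it as a partner.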